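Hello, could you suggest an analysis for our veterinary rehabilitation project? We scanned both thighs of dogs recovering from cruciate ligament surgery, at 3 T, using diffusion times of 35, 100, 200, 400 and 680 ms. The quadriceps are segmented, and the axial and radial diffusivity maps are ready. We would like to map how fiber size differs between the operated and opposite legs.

The usual route fixes D0, the free diffusivity in the random permeable barrier model, to axial diffusivity. That probably sets it too high, understating diameter and overstating permeability. I would calibrate it first.

Fit each quadriceps' averaged radial curve with D0, time scale τ and membrane density ζ all free. Express D0 as a fraction of mean axial diffusivity over your four longest times. Healthy human legs give roughly 0.9, but that is unverified for recovering dogs, so check both sides.

Fix D0 to your cohort's fraction times each leg's axial mean, and confine τ around the regional values. Match voxels against 100 random dictionaries of 1,000 curves, with ζ of 0.1–3 and independent, realistic noise. Take the median best match and compute diameter as 2√(D0·τ)/ζ.

Please see whether the side difference survives ±10% changes in D0 and appears in the free regional fits. Compare histograms against random parameter draws too, because plausible sizes prove nothing. Leave permeability out of your conclusions, as it mostly reflects D0 and your τ limits.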